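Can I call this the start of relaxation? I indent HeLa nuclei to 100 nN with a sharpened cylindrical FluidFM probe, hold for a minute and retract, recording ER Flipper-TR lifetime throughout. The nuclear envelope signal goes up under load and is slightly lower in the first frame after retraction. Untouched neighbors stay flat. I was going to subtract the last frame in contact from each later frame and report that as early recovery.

Yes, go ahead. That reading fails when a pyramidal tip is pulled out of a deep indentation, which appears to stress the cell again and pushes envelope and ER lifetimes above their held values. You used a sharpened cylinder, which loads more locally and normally leaves lifetime level or slightly lower on retraction. It is also the better shape for seeing cytoskeletal drug effects. For each cell, take each later lifetime minus the last in contact, plot it beside your untouched neighbors, and describe the decline as consistent with early relaxation.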